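Weak labelling after three days on carbon-13 formate might suggest that non-growing yeast barely assimilate it. In fact, label in their metabolites can peak earlier and decline, probably because starvation releases unlabelled carbon from existing biomass.

Monkey blood cells can likewise seem to make no interferon if secretion is blocked too late to trap their brief burst for staining. Both measurements arrive after the signal has waned.

**Exercise**

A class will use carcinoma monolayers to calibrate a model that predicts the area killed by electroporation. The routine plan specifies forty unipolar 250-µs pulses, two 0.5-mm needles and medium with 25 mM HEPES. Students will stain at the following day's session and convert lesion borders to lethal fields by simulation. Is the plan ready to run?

**Solution**

One delayed observation is standing in for an effect that may pass its maximum unseen. The dead area, like the label or interferon, is the signal, and the overnight wait matches the late harvest or block. Lesions can shrink, probably as dead cells detach and neighbours replace them. The calculated threshold would then be too high, and the model would predict too little killing.

Two revisions are needed. Move propidium staining to 2–4 hours, but not to the first minutes, when cells that will survive can still admit dye. Then address something neither analogy predicts: pulses of around 100 µs or longer can coat a narrow cathode with gas, unpredictably reshaping the field. Widen it to 1.2 mm, revise the simulation and measure at the 0.5-mm anode.

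Because laboratories report differing results, pilot these changes, watching the strongest train for bubbles and staining separate wells at 2, 4, 8 and 24 hours.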